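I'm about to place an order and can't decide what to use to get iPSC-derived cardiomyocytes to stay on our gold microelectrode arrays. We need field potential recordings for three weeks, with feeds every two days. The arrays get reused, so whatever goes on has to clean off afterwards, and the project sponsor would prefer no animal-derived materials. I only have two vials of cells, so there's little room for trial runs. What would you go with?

I'd order human fibronectin and use it at 50 µg/mL. It is the standard coating for these cells on microelectrode arrays, commonly holds them for three weeks, and comes off with enzymatic detergent. Ask the sponsor whether human plasma-derived material is acceptable. If not, buy full-length recombinant fibronectin made under animal-free conditions.

- Make the arrays wettable with a brief plasma treatment if the manufacturer allows it, then sterilise them. Do this a day or so ahead, since droplets run on freshly treated surfaces.
- Place 5 to 8 µL over the recording electrodes, avoiding the reference, and incubate for an hour at 37 °C in a humid box. Don't let it dry.
- Remove it and immediately add about 50,000 viable cells in a similar droplet, or your supplier's recommended number. Allow an hour for attachment, then add medium slowly.
- Change half the medium at each feed, away from the cells, and record at least four hours later. Expect stable signals after about a week.
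- Afterwards, soak in 1% Tergazyme for a few hours or overnight, rinse thoroughly, and check electrode impedance before reuse.

Recombinant laminin-521, at about 10 to 20 µg/mL in PBS with calcium and magnesium, is the best alternative, and I'd choose it if your cell supplier recommends it or recombinant fibronectin is too expensive. Matrigel and gelatin are animal-derived, while polyethyleneimine and polydopamine are harder to strip.

The main risk is the beating sheet pulling away in the second or third week, so avoid overseeding and inspect the edges at each feed. Thaw only one vial at first and, if numbers allow, put a few wells on laminin so that the first run doubles as your comparison. Practise the droplets with medium beforehand, and check your plating and maintenance media too, as they often contain serum or bovine albumin.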